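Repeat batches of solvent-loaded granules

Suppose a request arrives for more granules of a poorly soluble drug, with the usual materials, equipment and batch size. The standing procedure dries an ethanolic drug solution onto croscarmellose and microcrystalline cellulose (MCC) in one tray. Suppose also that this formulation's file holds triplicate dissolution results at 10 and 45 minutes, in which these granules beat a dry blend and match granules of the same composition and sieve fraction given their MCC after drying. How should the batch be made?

1. Follow the standing procedure and dry everything in one tray. The file already shows that, for this formulation, the simpler route releases as quickly as adding MCC afterwards and improves on dry blending.

2. Cite that comparison in the batch record. Drying with MCC does harm some products, halving early release from ezetimibe granules containing surfactant and croscarmellose relative to adding it later. Outcomes vary among labs and drugs, which is why each formulation needs its own check. This one has passed.

3. Keep the established quantities, solvent volume and drying conditions, because the results on file apply to granules made that way.

4. Collect the usual sieve fraction. Granule size affects dissolution, and a different cut would make the batch harder to compare with earlier ones.

5. Carry out the routine content and dissolution tests to catch ordinary weighing or processing errors. A separate blending stage would add work with no slowdown to cure, so issue the batch as usual once it meets specification.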